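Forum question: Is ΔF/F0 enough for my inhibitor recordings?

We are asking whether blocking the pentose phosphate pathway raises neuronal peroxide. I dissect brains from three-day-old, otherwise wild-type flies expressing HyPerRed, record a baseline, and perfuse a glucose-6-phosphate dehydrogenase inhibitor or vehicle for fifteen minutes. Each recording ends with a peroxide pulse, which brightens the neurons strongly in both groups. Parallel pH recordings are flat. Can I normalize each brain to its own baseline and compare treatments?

Best answer: Yes, that analysis fits your experiment. Redox sensors can go dark in tissue whose antioxidant metabolism has been impaired for days or weeks, as with a long knockdown in ageing flies. Your brains have normal metabolism until the final fifteen minutes, so there is no such history. The closing pulse also shows that the sensor works in both groups.

Correct any movement, draw the same anatomical region in each brain, and subtract background. Average the frames before perfusion to obtain F0, then calculate ΔF/F0 = (F − F0)/F0 for every frame. Summarize each trace over the same window, such as the last three minutes of treatment, leaving out the peroxide pulse.

Compare inhibitor with vehicle using the brain as the unit of replication, and show the individual values with the difference and its confidence interval. The vehicle traces account for bleaching and drift over the same period. Since pH is steady, you can read a larger rise with the inhibitor as an increase in peroxide in the usual way.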